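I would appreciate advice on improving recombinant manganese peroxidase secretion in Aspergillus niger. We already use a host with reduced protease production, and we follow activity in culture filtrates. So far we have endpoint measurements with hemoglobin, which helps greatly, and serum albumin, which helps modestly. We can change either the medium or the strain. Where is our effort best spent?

Begin with the medium, and broaden your choice of proteins. Your data may look like heme limitation, but albumin captures only a small share of what protein can do. Soy and skim milk contain no heme and can rival hemoglobin, even when the protease regulator prtT is deleted.

1. Prepare dose series centred on 5 g/L soy protein and 7.5 g/L skim milk, using 50 g/L stocks autoclaved for 15 minutes.
2. Include an unsupplemented baseline and filter-sterilized hemoglobin, keeping 5 g/L casamino acids in all cultures.
3. Test newly prepared hemin with and without protein. It may be ineffective, but reports conflict, so you need your own answer.
4. Replace the endpoint with four daily samples, since baseline activity can fall early.
5. After blank correction, calculate (protein − baseline)/(hemoglobin − baseline) for equal times and protein doses.

If the result is about one or more, keep the protein, provided you can accept an undefined medium, and aim strain work at proteolysis and secretion. Heme engineering deserves priority only if hemin adds something.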